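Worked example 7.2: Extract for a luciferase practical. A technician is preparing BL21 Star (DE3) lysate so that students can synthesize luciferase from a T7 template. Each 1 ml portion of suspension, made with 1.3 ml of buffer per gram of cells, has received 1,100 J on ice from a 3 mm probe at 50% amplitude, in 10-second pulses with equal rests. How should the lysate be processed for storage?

The dose, 1,100 J divided by 1 ml, is about double the 540 J/ml that suits this arrangement. That changes the answer. Optimally sonicated BL21 Star extract can be clarified and frozen directly, but over-sonicated extract has reduced activity and benefits from an incubation known as run-off. Choosing by strain alone would therefore sacrifice luciferase yield.

The technician should bring the lysate to 3 mM DTT and centrifuge it for 10 minutes at 12,000 × g and 4°C. The supernatant is held at 37°C for an hour and centrifuged again under the same conditions. The resulting supernatant is aliquoted and flash-frozen.

The extent of recovery is not well established. It can be checked by reserving an unincubated portion and running triplicate reactions with both extracts at 30°C for 20 hours. A ratio of treated to untreated soluble luciferase above one indicates a benefit.

For later classes, energy and finishing treatment should be selected as a pair. About 540 J/ml without run-off is usually the most productive combination.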